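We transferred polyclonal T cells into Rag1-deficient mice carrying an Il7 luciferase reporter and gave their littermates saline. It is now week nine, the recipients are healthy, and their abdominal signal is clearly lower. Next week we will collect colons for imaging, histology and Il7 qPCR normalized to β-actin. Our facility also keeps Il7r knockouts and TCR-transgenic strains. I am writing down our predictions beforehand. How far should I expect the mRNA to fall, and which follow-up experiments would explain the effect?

Expect Il7/β-actin to rise modestly, even though the light has fallen.

Without T cells, excess IL-7 drives hyperplasia of the epithelium that produces it, while apparently repressing Il7 through the IL-7 receptor. Your transferred cells consume that excess and should undo both effects. Having fewer producers dims the organ. In qPCR, however, those cells take their β-actin with them, so their loss largely cancels and the higher expression per cell shows through.

1. Measure the change in producers first. Score crypt height, producers per crypt and the Ki67-positive fraction, all of which should be lower in recipients.

2. Image the excised colons and run qPCR on the same organs. Calculate (recipient light ÷ control light) ÷ (recipient producers ÷ control producers). This rough per-cell value should shift in the same direction as Il7/β-actin.

3. Test feedback in hosts lacking both Rag1 and the IL-7 receptor. They should have no hyperplasia, begin with higher Il7 mRNA and remain unchanged by transfer. Your ordinary recipients should climb toward their level.

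4. Test consumption with receptor-deficient donor T cells, which should leave the hyperplasia in place. Confirm that they engraft, or the result will tell you little.

5. Test activation using Rag-deficient mice whose only T cells are naive and of irrelevant specificity. If they resemble your recipients, induction by inflammatory cytokines is unlikely.

Results from other laboratories are mixed and the imaging evidence is thin, so establish the direction and size in your own colony. Inspect the sections for colitis, since leukocyte RNA could mask the rise. The prediction can also fail if producers are a small subset that is selectively lost. Effects should be weaker in small intestine and in germ-free or antibiotic-treated animals.

To claim increased transcription per cell, you will need nascent RNA from sorted producers. Neither light nor qPCR tells you how much IL-7 protein is available.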